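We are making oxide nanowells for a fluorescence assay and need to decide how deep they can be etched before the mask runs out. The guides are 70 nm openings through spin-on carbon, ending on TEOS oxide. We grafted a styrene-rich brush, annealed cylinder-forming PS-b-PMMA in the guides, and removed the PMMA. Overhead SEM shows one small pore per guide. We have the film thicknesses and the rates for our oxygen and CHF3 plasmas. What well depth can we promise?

Each pore in those images marks where a PMMA cylinder reached the top of the film. Where it ended below was set by the surfaces around it, so the depth budget starts there.

The brush was grafted onto two materials. It can make carbon PS-wetting while leaving TEOS PMMA-wetting. In that case PS lines the walls, and PMMA blocks spread across the floor. Every one of those blocks is tied to a PS block, which must pack above it. The central cylinder therefore ends on PS instead of joining the floor layer. Removing the cylinder leaves an open mouth over tens of nanometers of polymer, potentially ten times what a brush-only allowance covers.

To see whether this applies, coat brushed and bare coupons of both materials with lamellar PS-b-PMMA at 1.25 times its period L0, and anneal. With PS on top, a PS-wetting substrate favors thicknesses of nL0 for integer n, so the excess forms islands. A PMMA-wetting substrate favors (n + 1/2)L0, so the shortfall forms holes. Inspect optically against bare oxide, which is PMMA-wetting, because hot anneals weaken the top surface's preference. Islands on brushed carbon and holes on brushed TEOS predict a plug.

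Next, measure the residue thickness h, including brush, by cross-sectional TEM. It depends on geometry, fill and grafting. With an in-hole oxygen etch rate r and fractional overetch f, directional clearing takes t = (h/r)(1 + f).

During that time, a mask of thickness M eroding at rate m shrinks to M − mt. If the CHF3 step removes S nanometers of oxide per nanometer of mask, the greatest depth is D = S(M − mt). Evaluate this for both the PS and the carbon, and promise somewhat less than the smaller value.

Setting h to the brush thickness would overstate D and could leave you with no wells at all. Confirm depth and diameter on an etched, stripped piece.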